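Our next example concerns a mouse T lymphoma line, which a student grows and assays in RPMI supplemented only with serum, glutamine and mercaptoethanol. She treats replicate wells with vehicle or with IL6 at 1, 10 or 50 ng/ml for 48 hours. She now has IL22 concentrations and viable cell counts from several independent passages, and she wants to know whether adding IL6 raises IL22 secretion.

Before you subtract a baseline, read the medium recipe. Many lymphocytes are kept alive with IL7, which can boost IL6-induced IL22 while doing almost nothing by itself. That observation rests on one cell line, but it matters because a vehicle well cannot reveal an effect that takes two cytokines. With IL7 in the medium, you would wash it away, compare IL6 responses with and without it, and check survival.

Now look at what this student uses. She adds no IL7 during growth or stimulation, so there is none to wash out and no earlier priming to consider. She adds no TNFα or IL1β either. Her vehicle wells are the right baseline, and the ordinary analysis answers her question.

Within each passage, subtract mean vehicle IL22 from the mean at each IL6 dose. Plot those differences with confidence intervals, treating passages as the independent replicates. Use her counts to check that any rise also holds per viable cell. If it does so reproducibly, she can report that IL6 induces IL22 in this line.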